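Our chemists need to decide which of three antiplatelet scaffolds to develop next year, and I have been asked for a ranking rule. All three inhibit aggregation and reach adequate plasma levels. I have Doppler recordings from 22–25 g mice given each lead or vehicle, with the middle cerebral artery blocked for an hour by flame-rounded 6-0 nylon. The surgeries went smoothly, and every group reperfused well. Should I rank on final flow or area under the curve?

Hold off on ranking, because good reperfusion in the vehicle group undermines both metrics. Nylon alone obstructs mostly by filling the vessel, and pulling it out can restore some four-fifths of normal flow. Strong and weak compounds then crowd together, and you could abandon your best scaffold over noise.

Give the leads a platelet-dependent deficit to act on. Take rounded, marked, disinfected filaments through repeated dips in a 1 mg/ml suspension of aggregometry-grade fibrillar collagen, then air-dry them. Your target is about 5 µg each, equivalent to 100 µg gained across twenty. Insert them dry and leave heparin out.

Anticipate vehicle reflow of very roughly one-third of baseline. This is not yet well replicated, so run vehicle mice with size-matched coated and plain tips, and make sure the shortfall persists for an hour after removal. Use their variability to plan numbers.

Then retest all three leads and rank them by mean flow gained over vehicle, with confidence intervals. Keep poorly reperfusing mice in the analysis. Advance a scaffold only if 48-hour neurological scores and swelling-corrected infarcts support it.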